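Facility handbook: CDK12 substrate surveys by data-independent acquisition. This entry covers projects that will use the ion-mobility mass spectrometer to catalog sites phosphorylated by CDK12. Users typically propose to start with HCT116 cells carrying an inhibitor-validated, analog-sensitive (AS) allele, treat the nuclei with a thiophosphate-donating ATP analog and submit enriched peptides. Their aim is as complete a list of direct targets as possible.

Completeness is limited first by the labeling reaction. Nuclei with only endogenous CDK12-AS label poorly, giving few sites and omitting an established target, the C-terminal domain of RNA polymerase II. No acquisition mode can recover a peptide that was never tagged and captured.

1. Have the user express Flag-CDK12-AS on top of the knock-in. This is the decisive step, because it strengthens labeling and makes the established target detectable. As a planning figure, allow for a roughly fourfold longer candidate list.
2. Request an immunoblot, and analyze a Flag purification by mass spectrometry. The first confirms raised expression, and the second confirms that the added kinase binds cyclin K.
3. Prepare two biological replicates with two controls each. Wild-type nuclei with analog reveal labeling by other enzymes, while overexpressing nuclei with normal ATP reveal peptides captured without the analog.
4. Use hypotonic buffer containing 2 mM MgCl₂, 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, and hold the nuclei at 30°C for two hours. These are the conditions under which added kinase is known to help.
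5. Digest 1 mg of protein per sample, enrich the thiophosphorylated peptides and acquire all samples with identical settings, so that the controls are comparable.
6. Report sites identified in both replicates and neither control. Call them candidates, because a large share of the added sites might be off-target despite steps 2 and 3.
7. Measure the phosphoproteome of inhibitor-treated cells without the construct, to learn which sites depend on the kinase at its natural abundance. Include the dual CDK12/CDK13 inhibitor THZ531, since CDK13 can mask loss of CDK12. Only a minority of candidates will go down. Record the rest as neither confirmed nor excluded.
8. Separate direct targets from secondary effects and CDK13 targets, all of which can go down in step 7. Send every site that will support a main conclusion for testing with purified kinase.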